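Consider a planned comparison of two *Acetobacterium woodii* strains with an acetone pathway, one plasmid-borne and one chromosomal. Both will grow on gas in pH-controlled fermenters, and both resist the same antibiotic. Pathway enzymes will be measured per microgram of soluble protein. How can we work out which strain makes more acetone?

Sample in both early exponential and early stationary phase, matching gas, pH and antibiotic.

Product accumulates as biomass times specific production rate, summed over time. Assume, without proof, that this rate follows enzyme abundance. Since late abundance equals early abundance times a ratio R, equal early readings need not mean equal production. Calculate R = late/early for each strain.

For Hex#15 in *Clostridium ljungdahlii*, initially similar plasmid and integrated totals can diverge nearly threefold, which warrants checking here. Final acetone titer requires no assumption about enzymes, so choose by that.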